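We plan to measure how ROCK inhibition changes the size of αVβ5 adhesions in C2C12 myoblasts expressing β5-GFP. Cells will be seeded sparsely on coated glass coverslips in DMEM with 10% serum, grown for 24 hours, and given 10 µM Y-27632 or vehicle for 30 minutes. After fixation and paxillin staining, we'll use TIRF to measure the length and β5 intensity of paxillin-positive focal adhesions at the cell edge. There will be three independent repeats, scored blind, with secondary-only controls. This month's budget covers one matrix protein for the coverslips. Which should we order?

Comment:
Vitronectin is the principal ligand for αVβ5, so the question for us is whether anything about these cells or this schedule favours another coating. Fibronectin is the familiar choice for myoblasts and gives handsome focal adhesions, but it mainly engages α5β1 and other αV integrins. Laminin and collagen recruit different β1 receptors. With any of those, we could have plenty of paxillin and comparatively little β5 to measure.

After 24 hours in 10% serum, the surface will no longer be just what we applied. Serum supplies vitronectin that adsorbs to glass, and C2C12 cells deposit their own fibronectin. We might even get β5 adhesions on uncoated coverslips. Still, that would leave ligand density dependent on the serum lot, and a different coating could obstruct the adsorption we were relying on. Precoating with vitronectin works in the same direction as the serum, and sparse seeding limits how much matrix the cells add. We aren't claiming a chemically defined substrate, and both treatment arms will share the same history until the last half hour.

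We also have to remember that β5 occupies flat clathrin lattices and reticular adhesions, which vitronectin supports well and which do not need actomyosin tension. If we segmented everything green, those structures could mask a response to Y-27632. They contain little or no paxillin, though, and our measurement is already restricted to paxillin-positive adhesions at the edge, so they give us no reason to change the coating.

Finally, 10 µM inhibitor for 30 minutes could shrink focal adhesions until few remain. We would expect small peripheral complexes to persist, and TIRF should detect them, although the shortest will approach the resolution limit. That shrinkage is the effect we want to measure, and switching to fibronectin would only make its connection to β5 less clear.

We'll order vitronectin and run the three repeats as designed. We are confident that it is the right purchase, and nothing here calls for a second protein or an extra pilot.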